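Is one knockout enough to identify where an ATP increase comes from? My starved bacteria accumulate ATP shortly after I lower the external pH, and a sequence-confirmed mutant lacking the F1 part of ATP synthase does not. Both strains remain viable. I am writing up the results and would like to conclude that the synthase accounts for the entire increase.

That conclusion is premature, because a viable, correctly constructed F1 mutant may barely make ATP by any route once starved. Even a metabolically healthy FO mutant can show an acid-induced increase, which your comparison would miss.

Repeat with wild type and both deletions, testing acid, mock and 5 mM glucose side by side on every starved batch. Glucose reveals whether synthase-independent production still works. Only a mutant matching wild type there can serve as background. Subtracting its mock-corrected acid response gives a tentative synthase contribution, leaving its own increase unexplained. Should both fail, report no share.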